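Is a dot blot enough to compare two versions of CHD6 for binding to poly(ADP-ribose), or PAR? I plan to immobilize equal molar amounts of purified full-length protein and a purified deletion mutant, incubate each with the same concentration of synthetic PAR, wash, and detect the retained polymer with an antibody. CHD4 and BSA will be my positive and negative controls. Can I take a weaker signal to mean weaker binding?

Yes, under your assay conditions. CHD6 binding tests become misleading when cells have to make the polymer: overexpressing CHD6 in peroxide-treated HEK293 cells lowers PAR so much that an empty co-immunoprecipitation is uninformative. Your proteins are purified and receive the same dose of synthetic PAR, so neither can change how much is produced.

Confirm that equal amounts of protein stay on the membrane, keep exposures in the linear range, subtract the BSA background and check that CHD4 gives a signal. Then run the dot blot as planned and compare the two versions directly.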